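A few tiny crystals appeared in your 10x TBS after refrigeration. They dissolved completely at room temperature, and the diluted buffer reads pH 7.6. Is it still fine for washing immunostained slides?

Yes, it's fine to use. Concentrated buffers can drop a few crystals in the cold, and since yours redissolved completely, the composition is back to what it was. A pH of 7.6 is right for washing immunostained slides.

Give the bottle a good mix, dilute 100 ml with 900 ml of deionised water, and wash as usual, typically three times for five minutes. If your protocol calls for Tween 20, add 0.5 to 1 ml per litre.

You can keep the 10x stock tightly capped at room temperature to stop the crystals coming back. If you prefer the fridge, let them dissolve fully before pouring any off, so the concentration stays correct.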